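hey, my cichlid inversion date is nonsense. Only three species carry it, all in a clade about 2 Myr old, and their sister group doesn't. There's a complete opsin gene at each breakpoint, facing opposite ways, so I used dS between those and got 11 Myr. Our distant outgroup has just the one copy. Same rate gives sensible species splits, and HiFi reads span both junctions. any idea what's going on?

You've most likely dated the opsin duplication, which can be much older than the inversion. Opsins often sit in tandem, and an inversion that breaks between two copies moves and flips one, leaving a complete gene at each end, facing opposite ways. Two copies that already face opposite ways can also recombine and flip everything between them. Either way, an 11 Myr old pair can flank a much younger inversion. The single copy in your distant outgroup only suggests that the duplication came after that split.

The quickest test is to look at both positions in the sister group. Two adjacent copies at one end point to a split tandem pair, while an opposed copy at each end, with the intervening sequence in the ancestral orientation, points to recombination. Use a long-read assembly if possible, or check read depth, because short-read assemblies can collapse paralogues. Then build a tree of all the copies, including neighbouring opsins and the outgroup's. An old duplication will group them by paralogue across carriers and noncarriers. If you suspect recombination, try the two halves of the gene separately too, as a switch in grouping can locate the crossover.

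If the sister group really has one copy, it may have lost the other, so look for remnants and check a few more relatives. The less likely alternative is an old inversion that persisted as a polymorphism or arrived by introgression, both of which happen in cichlids. In that case, single-copy sequence inside the inversion will also be unusually divergent between carriers and noncarriers. Check that you divided dS by twice the per-lineage rate as well, although halving would still leave 5.5 Myr.

For a replacement date, report the bracket between the three carriers' common ancestor and their split from the sister group, and give the duplication's age separately. If there's enough variation to refine it, use single-copy noncoding sequence in roughly 20 to 50 kb just inside each breakpoint, leaving out the opsins, which are prone to gene conversion. Divergence between carriers and their closest noncarriers gives an approximate upper limit, since it includes ancestral diversity, and the deepest divergence among carrier haplotypes gives a lower one.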